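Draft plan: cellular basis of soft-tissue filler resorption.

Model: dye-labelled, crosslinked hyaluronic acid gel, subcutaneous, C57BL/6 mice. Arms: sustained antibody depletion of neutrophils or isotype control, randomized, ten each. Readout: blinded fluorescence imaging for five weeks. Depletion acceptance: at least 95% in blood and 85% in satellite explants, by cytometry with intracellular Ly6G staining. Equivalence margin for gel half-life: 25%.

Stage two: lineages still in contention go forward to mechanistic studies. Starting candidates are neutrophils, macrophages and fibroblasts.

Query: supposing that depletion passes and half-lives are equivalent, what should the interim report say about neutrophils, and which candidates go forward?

What is the conventional reading? Depletion worked and resorption did not change, so neutrophils are dropped. Before accepting that, I want to know whether they could drive resorption and still give this result.

Could the depletion be illusory? Intracellular Ly6G staining addresses masking by the depleting antibody. The explants check the relevant tissue. Rebound is common over five weeks, but I take passing to mean that depletion held throughout. Is the study just too noisy? Not if the confidence interval falls inside the margin.

What does passing leave behind? Up to 15% of the usual neutrophils can remain at the gel. Would resorption have to fall in proportion to their number? I see no reason it must. Neutrophils release oxidants that fragment hyaluronic acid. In a crosslinked gel, accessible surface may limit the rate more than cell supply does. A small, continually replaced population could then do much the same work. Antibody depletion also leaves the marrow producing new cells, and a snapshot count does not measure that traffic. Macrophages might compensate as well.

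Which account fits better? Macrophages are plausible leaders in slow resorption. But both irrelevant neutrophils and sufficient residual neutrophils predict equivalent half-lives. I am confident that this design cannot separate them, though I am unsure which is true. Dropping the lineage now could discard the right answer.

I would have the report say that antibody depletion, at the measured blood and implant levels, did not change fluorescence half-life beyond the 25% margin. It should add that a neutrophil contribution remains unresolved. Neutrophils, macrophages and fibroblasts should all go forward. In stage two, I would test neutrophils in a profoundly neutropenic genetic model, such as Mrp8-Cre deletion of Mcl1, and verify their near absence in the gel before ruling them out.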